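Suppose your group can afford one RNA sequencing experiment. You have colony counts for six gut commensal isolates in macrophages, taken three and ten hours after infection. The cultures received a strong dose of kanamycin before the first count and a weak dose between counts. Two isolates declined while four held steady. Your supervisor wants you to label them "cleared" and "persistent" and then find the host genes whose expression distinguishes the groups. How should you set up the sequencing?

Repeat the survival measurement with no antibiotic after the initial kill, and only then assign your groups. Every gene you report will depend on those labels.

Why doubt them? Macrophages drink their medium, and for seven hours yours were drinking kanamycin. Even a dose that hardly harms bacteria in medium alone can lower their numbers inside cells. Your two "cleared" isolates might just be the two most sensitive ones, and the sequencing software would never tell you.

Start with killing curves for all six in your culture medium, and take the lowest dose that kills them all in one to two hours. Infect for an hour at roughly one bacterium per macrophage, wash three times, and give that dose for two hours. Now comes the part that matters most. Wash each well of your 24-well plate three times with a millilitre of warm drug-free medium. Lyse and plate your baseline wells, and feed the others half a millilitre of warm complete medium without any antibiotic. That includes pen-strep.

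Plate some supernatant straight away, again along the way, and just before harvest. At ten hours, look over the monolayer, wash, lyse and count. Baseline divided by inoculum, times a hundred, gives percentage uptake. Final divided by baseline gives survival.

Per well, the supernatant should hold few bacteria compared with the lysate. If it holds many, tighten the kill and washes, change the medium periodically, or finish earlier. As a last resort, keep the lowest effective dose with drug-free wells alongside.

Can you just adjust the old numbers? No, because there is no established correction, and the effect must be measured for your organisms. If the groups hold without kanamycin, sequence them under those conditions. If they vanish, and the old split followed drug sensitivity, you have saved your budget.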